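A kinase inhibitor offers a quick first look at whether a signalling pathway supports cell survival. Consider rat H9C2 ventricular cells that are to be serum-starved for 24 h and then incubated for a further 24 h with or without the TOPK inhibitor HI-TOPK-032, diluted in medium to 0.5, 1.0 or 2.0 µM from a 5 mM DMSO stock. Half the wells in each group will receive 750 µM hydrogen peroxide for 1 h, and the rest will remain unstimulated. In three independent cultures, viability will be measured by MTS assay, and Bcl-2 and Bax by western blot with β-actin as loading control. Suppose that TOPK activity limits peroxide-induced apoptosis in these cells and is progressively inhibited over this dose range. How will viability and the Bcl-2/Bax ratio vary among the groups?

Besides the inhibitor, what changes between our wells? DMSO does, reaching 0.01%, 0.02% and 0.04%, so its effect would not cancel exactly against untreated medium. But toxicity generally needs something approaching 0.5–1%, over ten times our highest level. DMSO also scavenges hydroxyl radicals, yet our maximum of roughly 6 mM competes poorly with the cell's own concentrated targets. Any protection should be small and would oppose the predicted trend. Matching the vehicle is tidy, but it is unlikely to change the answer.

We should also consider that MTS reflects cell number and metabolism, and TOPK supports mitosis. A day with inhibitor could lower the signal before peroxide arrives. Serum starvation should limit that difference by slowing division, and our unstimulated wells measure it at every dose, so we can compare each peroxide group with its own partner. For the blots, actin cancels from the Bcl-2/Bax ratio when both come from the same lane.

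We therefore expect the highest viability and Bcl-2/Bax ratio in unstimulated cells, with little change or a modest decline from inhibitor alone. Peroxide alone should lower both. Adding inhibitor should lower both further in dose order, from 0.5 to 1.0 to 2.0 µM, as Bcl-2 falls relative to Bax, although the lowest dose may be hard to distinguish from peroxide alone. Peroxide plus 2.0 µM should give the lowest values, and the proportional loss caused by peroxide should grow with inhibitor dose.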